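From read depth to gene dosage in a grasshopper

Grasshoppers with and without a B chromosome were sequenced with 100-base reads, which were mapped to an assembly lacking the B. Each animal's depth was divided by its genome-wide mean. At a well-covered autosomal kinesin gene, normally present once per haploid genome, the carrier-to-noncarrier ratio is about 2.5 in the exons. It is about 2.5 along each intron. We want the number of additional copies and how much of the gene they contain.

Sequencing samples DNA roughly in proportion to its abundance. Let each copy of a segment contribute normalised depth d. A diploid noncarrier then has depth 2d.

Suppose a carrier has n additional copies, whose reads align with efficiency f relative to reads from the original. Its depth is 2d + nfd, so the ratio is R = 1 + nf/2.

For conserved exons, f is close to one, giving n ≈ 2R − 2.

For introns, R would approach one if the copies lacked them or if divergence pushed f toward zero. That is why excess confined to exons cannot separate retrocopies from old complete duplicates, and calls for reads that reveal structure.

Here, however, the intron ratio equals the exon ratio. The extra introns must be present, and their reads align as well as the exonic reads do. No missing signal needs explaining, so the ordinary reading of depth applies without further sequencing.

Substitution gives n ≈ 2 × 2.5 − 2 = 3. Report about three additional copies, spanning both the exons and the introns.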